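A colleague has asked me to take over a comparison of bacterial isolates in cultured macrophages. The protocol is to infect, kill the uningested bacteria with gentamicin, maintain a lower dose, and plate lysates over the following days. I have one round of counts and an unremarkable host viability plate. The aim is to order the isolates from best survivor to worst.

What could a missing colony mean? Either the macrophage killed that bacterium, or it got out alive and met the antibiotic. The viability plate cannot decide this, because a few cells ejecting bacteria barely move an average.

So I will give the leavers somewhere safe to land. For each well's last two hours, I will substitute antibiotic-free medium, washing twice beforehand and plating the second wash for leftovers. Then I will plate the complete supernatant (S) and the matching lysate (L).

I cannot assume that nothing divides in that time, as the lag is uncertain and optical density is too insensitive. I will watch each isolate under the microscope in our medium and cut the interval if divisions appear.

Using the post-gentamicin baseline L0, I will order isolates by L/L0 and list S/(S+L) and (S+L)/L0 alongside. One interval misses earlier departures, so I want several. An isolate with heavy release cannot be called a poor survivor here. If all release similarly little, my colleague's protocol is adequate.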